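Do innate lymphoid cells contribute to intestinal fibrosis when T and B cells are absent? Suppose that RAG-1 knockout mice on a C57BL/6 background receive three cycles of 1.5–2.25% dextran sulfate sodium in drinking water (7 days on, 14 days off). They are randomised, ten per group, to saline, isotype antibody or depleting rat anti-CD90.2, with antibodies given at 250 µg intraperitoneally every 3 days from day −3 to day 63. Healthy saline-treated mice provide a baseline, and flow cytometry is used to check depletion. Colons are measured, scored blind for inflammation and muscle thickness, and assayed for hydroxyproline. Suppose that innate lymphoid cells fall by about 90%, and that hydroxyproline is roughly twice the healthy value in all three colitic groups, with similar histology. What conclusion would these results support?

Let's trace the collagen. DSS injures the epithelium, inflammatory signals activate fibroblasts, and the collagen that escapes degradation stays in the wall until we hydrolyse it to hydroxyproline. Doubling shows that there was fibrosis to prevent, and similar histology agrees with the assay.

Where else could our antibody go? Some stromal cells carry CD90, so it might alter collagen production directly. But to hide a benefit of depletion, it would have to add back almost exactly the collagen saved, while also leaving inflammation and muscle thickness matched. Killing fibroblasts would more plausibly lower collagen, so that cancellation is unlikely.

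What gets left behind? About a tenth of the innate lymphoid cells remain, probably enriched for CD90-low cells. We should count them in the colon using markers independent of CD90, which the injected antibody can mask. Survivors could sustain fibrosis only if very few were sufficient. If the contribution scaled with cell number, a 90% loss should remove most of it.

We can conclude that fibrosis develops without T and B cells, and that CD90-positive innate lymphoid cells are largely dispensable for it in this chronic DSS model. A small or redundant contribution, or one from the surviving cells, remains possible.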